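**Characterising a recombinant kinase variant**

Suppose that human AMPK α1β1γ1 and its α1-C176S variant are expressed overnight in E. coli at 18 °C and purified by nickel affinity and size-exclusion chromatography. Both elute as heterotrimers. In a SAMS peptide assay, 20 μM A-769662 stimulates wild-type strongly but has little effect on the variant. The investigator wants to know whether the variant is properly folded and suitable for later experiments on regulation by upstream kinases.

Such results arise because a kinase can modify itself while it is being expressed. E. coli supplies no upstream kinase for α-Thr172, yet wild-type AMPK autophosphorylates β1-Ser108 on roughly half or more of its molecules. C176S emerges with none detectable. Phosphorylated Ser108 stabilises the drug pocket between the kinase domain and the β subunit, so A-769662 alone is a misleading test of folding. Proceed as follows.

1. **Verify the position.** Cys176 is the second residue after the threonine conventionally numbered 172.

2. **Examine the untreated proteins.** Load equal amounts and probe for total α1, total β1, pThr172 and pSer108, including CaMKK2-treated wild-type as a positive control. Expect equal subunit signals, no pThr172, and pSer108 confined to wild-type.

3. **Test function.** Add AMP and A-769662 together. They should activate unphosphorylated C176S synergistically.

4. **Equalise phosphorylation.** Any fair comparison depends on this step. Dephosphorylate both preparations, or incubate both with CaMKK2 and MgATP so that Thr172 is phosphorylated and Ser108 autophosphorylation follows. Choose the duration by tracking both sites to a plateau. Use mass spectrometry where available, because the mutation could alter recognition by the pThr172 antibody. CaMKK2-treated C176S should respond to either activator alone.

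5. **Exploit the empty site.** Untreated C176S offers activatable, Ser108-unphosphorylated enzyme without phosphatase treatment. Kinase-dead D141A also lacks the phosphate but cannot show activation. Incubate C176S with ULK1 and MgATP, initially for 30 minutes, and confirm that Ser108 is phosphorylated while Thr172 is not. Compare activation by 20 μM A-769662 or 10 mM salicylate with a reaction lacking ULK1. Include an S108A control, since ULK1 has other targets within AMPK.

The evidence is narrow, and wild-type occupancy may vary with culture conditions, so measure it in each preparation. The pattern should not be assumed for other substitutions or isoforms, and it is unlikely in hosts that phosphorylate Thr172. Do not expect the ULK1 step to work on β2 complexes.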